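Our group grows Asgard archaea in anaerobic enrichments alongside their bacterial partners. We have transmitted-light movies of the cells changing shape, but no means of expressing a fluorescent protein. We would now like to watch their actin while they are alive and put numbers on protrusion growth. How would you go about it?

Start by buying the original FastAct, listed as SPY650-FastAct. It reveals cell bodies and dynamic protrusions in Ca. Lokiarchaeum ossiferum, where the closely related FastAct_X and SiR-actin barely show. Picking whichever probe best follows rapid eukaryotic actin could therefore leave you with nearly blank movies. This preference is qualitative and known for just one species. For another lineage, try alternatives alongside it and settle on the lowest concentration that shows protrusions still moving.

Take a late exponential or stationary culture in which your cells exceed a million per millilitre and a fifth of the community. Add one part stock per thousand, close it anaerobically in an uncoated glass chamber, and give it a minimum of three hours. Collect frames 10–30 seconds apart with 640 nm excitation, under anoxic gas at roughly 22 °C. Partner bacteria and unlabelled archaea should not glow.

Take your numbers from an unlabelled portion filmed in phase contrast, since labelled protrusions may lose about half their speed. Hold the cell body fixed by image alignment, make kymographs, and divide growth by time. Repeat this on the fluorescent movies to learn how much your own cells are slowed.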